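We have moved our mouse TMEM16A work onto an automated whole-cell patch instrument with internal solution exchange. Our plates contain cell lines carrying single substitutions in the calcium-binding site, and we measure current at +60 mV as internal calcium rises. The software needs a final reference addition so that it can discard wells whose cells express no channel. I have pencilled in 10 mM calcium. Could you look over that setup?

Ending with very high calcium is customary, but here it would discard your most informative wells, because a damaged site can leave working channels shut at 10 mM. Strontium is weakened by the same mutations.

Use the activator that best survives them. Cadmium has only about a thousandth of calcium's potency on wildtype, yet millimolar amounts open many severely impaired mutants, with no cysteine substitution needed.

Make your last internal exchange 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES at pH 7.2, and flush out all EGTA. Experience with this comes from excised patches, so verify delivery on your instrument by running 10 µM to 10 mM on wildtype and your worst mutants. Include untransfected wells and a washout to expose leak.

Keep wells that respond to either ion. Those responding to cadmium alone contain surface channels with faulty calcium activation. Flag wholly silent wells as undetermined, since their channels may have run down. Do not let the software define the reference current as full activation, because it may be unsaturated.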